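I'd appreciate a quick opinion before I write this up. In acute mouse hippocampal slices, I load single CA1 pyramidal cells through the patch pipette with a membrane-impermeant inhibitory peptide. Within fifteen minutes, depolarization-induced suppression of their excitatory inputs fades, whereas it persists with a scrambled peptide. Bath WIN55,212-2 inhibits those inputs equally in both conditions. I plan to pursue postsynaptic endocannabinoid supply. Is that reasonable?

Yes, proceed with that plan. When a treatment can reach presynaptic CB1, even an unchanged WIN curve may conceal major impairment, probably because this efficacious agonist needs few receptors. You would then need 2-AG and a partial agonist such as THC before clearing the receptor. Your peptide, however, acts briefly inside one postsynaptic cell and never reaches the terminals. Examine postsynaptic calcium entry next, followed by 2-AG production and release. Reports on WIN's sensitivity are mixed, so check it in your preparation if you ever switch to a permeant inhibitor.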